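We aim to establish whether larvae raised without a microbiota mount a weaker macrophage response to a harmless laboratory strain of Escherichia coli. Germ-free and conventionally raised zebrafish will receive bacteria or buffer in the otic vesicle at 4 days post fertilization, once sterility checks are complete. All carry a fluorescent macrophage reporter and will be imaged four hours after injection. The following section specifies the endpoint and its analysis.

Count macrophages in the tissue encircling the vesicle as well as in its cavity, and frame every image to include both. In Mycobacterium marinum infection, recruited cells can be counted in the cavity on day 3, but on day 4 they tend to remain around it. A cavity count could therefore make the rearing groups look alike even if their responses differ. That evidence is qualitative and concerns another microbe, so first film several larvae from one to five hours after E. coli injection to see where cells settle.

Define the region in a pilot using conventionally raised fish. Plot macrophage density against distance from the vesicle wall for bacteria and for buffer, and place the outer boundary where the curves converge. Lock this distance before unblinding.

Tabulate cavity and surrounding counts for every larva, with their total as the endpoint. Within each rearing group, subtract the buffer mean from the bacterial mean to allow for resident cells and the needle wound. Compare these net values, then repeat the comparison with slightly tighter and looser boundaries.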